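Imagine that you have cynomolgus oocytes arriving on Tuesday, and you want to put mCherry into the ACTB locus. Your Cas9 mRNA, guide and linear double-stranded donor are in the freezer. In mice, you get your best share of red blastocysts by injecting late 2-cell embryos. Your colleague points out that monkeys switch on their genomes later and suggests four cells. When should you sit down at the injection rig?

The best stage for knock-in depends on the species, and in cynomolgus embryos it appears to be the zygote. Expect far fewer red embryos from 2-cell injection, and fewer still from your colleague's plan. Mouse 2-cell embryos have a long G2 phase and open chromatin. Cleaving monkey embryos may have neither, though that explanation is untested.

Don't four cells give you four chances? They do, but with n independent cells the positive fraction is 1 − (1 − p)^n, and the success rate per cell, p, can fall enough to swamp the extra chances.

So start looking about six hours after sperm injection, and deliver 1–3 pl when you see two pronuclei. If you want more positives, add CasRx mRNA at 100 ng/µl and three or four POLQ guides at 50 ng/µl each. That briefly weakens the end joining that competes for your break.

The stage ranking has little replication behind it. You may challenge it, but switch only if later injection beats zygotes injected alongside, counting positive blastocysts per embryo injected.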